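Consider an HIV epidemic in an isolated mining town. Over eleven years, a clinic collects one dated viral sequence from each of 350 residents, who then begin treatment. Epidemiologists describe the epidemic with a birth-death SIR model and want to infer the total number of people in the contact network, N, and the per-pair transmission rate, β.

Assuming homogeneous mixing, S susceptible and I infected people generate transmissions, and hence branchings, at rate βSI. Initially S ≈ N, so early branching constrains the product βN. Errors can therefore offset each other. BEAST2 v2.1.3 with default priors can overshoot N about fivefold and undershoot β about tenfold, although that direction remains unexplained.

Later, susceptible depletion alters tree shape, which motivates matching simulated trees to the dated phylogeny. Make them comparable by randomly pruning simulations to 350 tips, ladderizing, and scaling mean branch lengths to one.

Two nodes resemble each other when their branches and descendants do, suggesting Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright). Here d² sums squared child-branch differences, and Δ vanishes for tips or mismatched configurations. Summing over internal-node pairs gives the kernel K. Averaging K(A,B)/√[K(A,A)K(B,B)] over ten simulations gives k.

Accepting symmetric proposals under uniform priors with probability min(1, exp[2(k_new − k_old)/τ]), while τ decays from 0.02 to 0.01, yields approximate Bayesian computation. It typically beats BEAST2 on N and β but loses on removal and sampling. Support is mixed, so verify this on comparable simulated alignments.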